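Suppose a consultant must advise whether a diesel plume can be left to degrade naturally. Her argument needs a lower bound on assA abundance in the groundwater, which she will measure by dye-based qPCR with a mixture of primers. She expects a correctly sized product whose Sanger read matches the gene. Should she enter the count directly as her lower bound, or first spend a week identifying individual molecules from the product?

Dye reports all double-stranded DNA, so signal = target product + other product. Missed variants lower the count, while other products raise it. It therefore isn't automatically a lower bound.

Gels merge similar lengths and Sanger reads hide rare sequences, so both can pass with most reamplified sequence clusters unconfirmed. Clusters differ in abundance, so she needs molecules: target share = target clones / clones sequenced.

She should take the week, cloning original high-count and background products and identifying about 20 clones each. Unless most are assA, with no extra bands, she should report possibly inflated apparent copies and claim no lower bound.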